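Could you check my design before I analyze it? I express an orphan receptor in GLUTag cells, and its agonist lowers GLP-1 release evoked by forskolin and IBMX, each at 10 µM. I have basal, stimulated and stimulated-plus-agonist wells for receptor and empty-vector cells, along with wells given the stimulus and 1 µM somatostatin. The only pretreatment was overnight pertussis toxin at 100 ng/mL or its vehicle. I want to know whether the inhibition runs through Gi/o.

Your design suits the question, so keep it. Forskolin/IBMX causes trouble in GLUTag cells when it is paired with the Gq inhibitor YM-254890, which lowers the evoked secretion even without your receptor. That pairing would call for 300 nM PMA as the stimulus. Your only pretreatment was pertussis toxin, which spares the forskolin/IBMX response in control cells, so the ordinary comparison applies.

Begin with the routine checks. Stimulated secretion in empty-vector cells should be similar with and without toxin, and the toxin should relieve inhibition by somatostatin. The latter tells you that Gi/o was actually blocked.

Next, calculate the agonist effect as 100 × (stimulated secretion with agonist / stimulated secretion without agonist − 1), once for vehicle wells and once for toxin wells. Compare those values across independent experiments, keeping the raw concentrations beside them.

If the toxin weakens the inhibition, you have support for Gi/o involvement. If inhibition persists unchanged while somatostatin loses its effect, that argues against Gi/o.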